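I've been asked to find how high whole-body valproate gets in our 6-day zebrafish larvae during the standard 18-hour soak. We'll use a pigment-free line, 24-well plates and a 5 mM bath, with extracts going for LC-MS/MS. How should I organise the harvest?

I'm after a maximum somewhere within a long treatment. Living things can reverse an early change, so the end needn't be the high point. After an induced gene deletion in mouse testis, for instance, deficient cells can appear and then die off, leaving late samples looking barely affected. My larvae might similarly gain drug and lose it, perhaps by metabolism, and I'd report the remainder as the maximum.

Valproate can indeed fall in an unchanging bath, going roughly 1 : 3 : 1 at 5 minutes, 1 hour and 18 hours, with only about 2.5% of the bath level at the middle point. Labs disagree, so I'll test ours at those times, plus 30 minutes, 3 hours and 8 hours. I'll pool six larvae per sample, repeat on three days, and calibrate in larval matrix for 5–500 µM in tissue.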